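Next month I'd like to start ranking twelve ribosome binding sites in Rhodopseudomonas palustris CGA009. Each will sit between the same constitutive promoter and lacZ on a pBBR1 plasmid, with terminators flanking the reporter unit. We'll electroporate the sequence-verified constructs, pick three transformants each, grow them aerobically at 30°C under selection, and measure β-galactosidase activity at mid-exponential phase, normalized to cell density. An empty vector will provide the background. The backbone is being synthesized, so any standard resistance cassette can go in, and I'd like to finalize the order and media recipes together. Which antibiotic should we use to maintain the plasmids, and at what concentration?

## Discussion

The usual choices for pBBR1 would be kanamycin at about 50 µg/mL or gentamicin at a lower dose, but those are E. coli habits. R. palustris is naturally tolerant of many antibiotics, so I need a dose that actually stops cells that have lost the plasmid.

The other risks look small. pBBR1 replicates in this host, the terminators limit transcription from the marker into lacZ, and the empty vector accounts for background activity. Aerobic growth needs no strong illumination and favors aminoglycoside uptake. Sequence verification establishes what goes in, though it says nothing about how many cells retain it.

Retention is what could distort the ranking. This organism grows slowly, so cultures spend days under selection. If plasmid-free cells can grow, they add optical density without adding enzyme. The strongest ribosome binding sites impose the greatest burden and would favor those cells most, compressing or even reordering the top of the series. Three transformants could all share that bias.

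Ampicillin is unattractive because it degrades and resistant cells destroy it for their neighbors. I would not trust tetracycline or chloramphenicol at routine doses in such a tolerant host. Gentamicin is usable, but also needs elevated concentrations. Kanamycin is the customary choice, but picking it for that reason assumes that a marker which holds one pBBR1 plasmid will hold any other. If retention depends on burden as well as on how quickly the drug stops plasmid-free cells, changing the cargo could break that assumption.

Nothing in the design tells me which drug copes with lacZ, so here I am relying on what has been measured in CGA009. The two markers perform similarly when pBBR1 carries a red fluorescent protein. With lacZ, kanamycin leaves far less than one plasmid per chromosome even at 300 µg/mL, while gentamicin keeps several. The kanamycin cultures still grow and make enzyme, though less of it, so nothing obviously fails. Gentamicin also stops wild-type growth sooner, which is a possible but unproven explanation.

For your series, that means kanamycin could give a ranking that reflects plasmid retention as much as translation. I would have the backbone made with gentamicin resistance and write the R. palustris recipes with gentamicin at 300 µg/mL.

This preference rests on limited data, so I would pilot the actual lacZ plasmid, since an empty or fluorescent version could hide the problem. At mid-exponential phase, use qPCR on total DNA to divide marker copies by copies of chromosomal dxs, and proceed if the ratio is comfortably above one.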